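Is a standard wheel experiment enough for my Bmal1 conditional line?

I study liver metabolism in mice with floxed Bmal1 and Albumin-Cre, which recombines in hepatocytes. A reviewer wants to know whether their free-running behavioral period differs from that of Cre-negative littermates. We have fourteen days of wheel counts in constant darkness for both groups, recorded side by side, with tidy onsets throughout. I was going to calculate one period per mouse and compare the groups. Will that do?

Yes. A two-week wheel record becomes risky when the mutation weakens the clock in the suprachiasmatic nucleus (SCN). Remove Bmal1 from vasopressin neurons, for instance, and mice generally retain a faint home-cage rhythm, while most stop running rhythmically some 10–20 days into darkness. Wheels can't be trusted to firm up such a clock, and you would want four weeks with early and late windows scored separately. Not every lab sees the same thing, so anyone with that kind of line should check its final week directly.

Your Cre acts in hepatocytes. The SCN keeps its Bmal1, so the reason for that longer protocol is absent, and your tidy onsets fit with this.

Go ahead with a chi-square periodogram over the same days for each animal, searching from 20 to 28 hours. Take the main significant peak, check that it matches the drift on the actogram, and compare genotypes with Welch's t-test. Give the reviewer the difference and its confidence interval, and state that it comes from fourteen days of wheel running in darkness.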